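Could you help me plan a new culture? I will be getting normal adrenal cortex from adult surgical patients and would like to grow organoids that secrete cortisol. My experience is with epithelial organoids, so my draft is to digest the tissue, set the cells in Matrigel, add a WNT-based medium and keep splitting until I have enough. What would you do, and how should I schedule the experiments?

Leave out the Matrigel and grow the cells floating. Domes suit stem cells that can each build an organoid. Adult adrenocortical cells have limited capacity to divide and instead assemble with their neighbours, which gel probably obstructs. Embedded, they tend to grow adherently, and you can expect to lose most when you split them.

Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then wash twice with PBS. Seed about 30,000 strained cells per well directly in organoid medium containing WNT3A, R-spondin1, EGF, FGF2, FGF7 and FGF10. Feed every three days without discarding the aggregates, which should appear within a week.

At each passage, divide cells recovered by cells seeded to set that donor's split. Schedule experiments by passage three, when expansion tails off, and start more wells if you need more material. Confirm NR5A1 and CYP11B1 staining and a cortisol rise with ACTH.

The evidence is narrow, so other matrices might work. You can check one on spare cells by comparing recovery after passaging.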